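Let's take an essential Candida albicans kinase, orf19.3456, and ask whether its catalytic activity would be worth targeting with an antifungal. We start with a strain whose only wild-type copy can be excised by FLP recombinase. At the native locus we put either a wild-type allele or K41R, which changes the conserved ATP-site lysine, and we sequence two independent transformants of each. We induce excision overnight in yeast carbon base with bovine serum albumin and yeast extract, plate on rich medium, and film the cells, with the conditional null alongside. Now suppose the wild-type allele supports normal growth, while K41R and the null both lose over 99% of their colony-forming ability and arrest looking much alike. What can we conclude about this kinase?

Inherited wild-type kinase could initially mask the mutant's defect. However, each division halves it, so roughly five to seven divisions leave about 1–3%, even without degradation. A visible colony needs roughly twenty doublings, so carryover could permit microcolonies but could not sustain colony formation. The loss of over 99% also shows that excision was efficient, with the rare survivors probably having escaped it. Normal growth with the wild-type allele excludes the induction procedure as the cause.

The other concern is that K41R might destroy the protein as well as its activity. To mimic a null that way, it would probably have to remove most of the folded kinase. Lysine to arginine is a conservative change that preserves charge and usually leaves the fold intact while sharply reducing phosphotransfer, so this is unlikely. An immunoblot would confirm it. Any residual mutant activity is evidently insufficient for growth.

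The reasonable conclusion is that the essential function of orf19.3456 requires its catalytic activity under these conditions, and that any scaffolding role is insufficient alone. This supports pursuing it as an antifungal target. The degree of inhibition needed, selectivity over human kinases and efficacy during infection remain to be established.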